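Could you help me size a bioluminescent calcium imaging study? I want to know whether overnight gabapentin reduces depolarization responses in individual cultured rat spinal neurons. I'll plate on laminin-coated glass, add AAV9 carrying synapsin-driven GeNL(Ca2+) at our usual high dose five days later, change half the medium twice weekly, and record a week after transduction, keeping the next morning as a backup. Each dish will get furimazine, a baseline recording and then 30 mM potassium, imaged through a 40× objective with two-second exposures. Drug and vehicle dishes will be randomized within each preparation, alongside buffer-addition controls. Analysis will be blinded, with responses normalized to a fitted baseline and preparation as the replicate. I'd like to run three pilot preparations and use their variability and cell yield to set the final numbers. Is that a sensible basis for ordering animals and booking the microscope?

Three pilot preparations should tell you what you most need, since the main uncertainties are how many neurons give usable light and how much the drug effect varies between cultures. Some virus will bind the coating, enter glia or leave with the medium changes, but the synapsin promoter largely confines expression to neurons, and this is your usual dose. A week may fall short of peak expression, and a high dose may cost some cells. Either would show up in the yield you are already measuring.

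Furimazine is consumed and oxidizes during recording, and adding potassium can dilute it or stir fresh substrate over the cells, changing brightness without any calcium entry. Your fitted baseline handles the slow drift, while the buffer additions expose the mixing effect. Two-second exposures would blur individual spikes, but should capture the sustained response to 30 mM potassium. There is some risk that the indicator approaches saturation and compresses a drug effect, although that depends on the affinity variant, and nothing you describe makes it a reason to redesign.

Gabapentin is taken up by cells but is barely metabolized, so meaningful overnight depletion is unlikely. Its slow effect on channel trafficking should also outlast a brief transfer into recording buffer. Using the backup morning could lengthen exposure, but drug and vehicle dishes from that preparation would move together, so I would expect some extra variability at worst.

Go ahead with the pilot as planned, ordering animals and booking the microscope for those three preparations now. Set the final animal number from the smallest reduction you care about and the spread of the drug-minus-vehicle differences across preparations, remembering that three give only a rough estimate of that spread. The usable cells per dish will then tell you how many dishes and microscope hours each preparation needs.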